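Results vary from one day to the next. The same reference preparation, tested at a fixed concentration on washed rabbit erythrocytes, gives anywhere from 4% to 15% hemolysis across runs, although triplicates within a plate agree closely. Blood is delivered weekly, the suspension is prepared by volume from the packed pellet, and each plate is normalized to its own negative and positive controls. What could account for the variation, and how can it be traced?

The likeliest cause is the cells, chiefly their age and the particular bleed, followed by the number added per well. Tight triplicates point to something shared by the whole plate, and normalization corrects the endpoints but not the cells' susceptibility. At 4 to 15% you are also near the foot of a steep curve, where small shifts look large.

Start with your existing records. Plot reference lysis against days since bleeding, delivery, and both raw control absorbances. A rise through the week suggests aging, while steps between deliveries suggest the bleed. Higher percentages on days with a low positive control implicate cell density, because pellets pack differently and fewer cells each receive more lysin.

Then, on one plate, compare old and new blood at matched density, each also at 30% above and below that density. Include a fresh reference aliquot beside the current one, since freeze-thaw damage or adsorption is the next suspect.

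For routine runs, adjust each suspension to a fixed cell count or lysed absorbance, wash on the day, use blood within a set age window, and ask for pooled bleeds. Use single-use reference aliquots, and keep incubation time and temperature constant.

Some variation between bleeds will remain, so run a full reference dilution series on every plate and report potency relative to its 50% lysis point.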